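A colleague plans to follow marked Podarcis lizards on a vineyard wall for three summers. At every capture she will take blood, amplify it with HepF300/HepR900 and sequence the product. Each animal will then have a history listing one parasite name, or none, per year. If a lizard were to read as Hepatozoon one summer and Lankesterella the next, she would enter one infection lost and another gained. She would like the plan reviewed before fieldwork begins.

Those histories could record recoveries that never happened. With these primers, a lizard carrying both parasites can yield a clean Lankesterella trace, although the few known Podarcis cases do not tell us how often.

She should enter every Lankesterella or Schellackia read as "eimeriorinid present, Hepatozoon undetermined" and retest that extract by JM4_F/JM5_R melt-curve qPCR, alongside a blank and a known Hepatozoon positive. A peak matching her Hepatozoon standard, near 81°C, means a co-infection, so no loss is entered. If that peak is absent and the controls work, she should write "not detected" for that summer.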